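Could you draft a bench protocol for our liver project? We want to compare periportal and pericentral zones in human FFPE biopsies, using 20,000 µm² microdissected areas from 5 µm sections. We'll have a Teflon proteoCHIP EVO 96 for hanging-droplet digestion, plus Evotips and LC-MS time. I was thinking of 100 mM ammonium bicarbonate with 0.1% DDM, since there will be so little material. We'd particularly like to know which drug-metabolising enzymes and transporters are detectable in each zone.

A quick run in that buffer could lead you to call proteins undetectable when the preparation was what cost you them. In microdissected FFPE breast cancer tissue on this chip with Evotip loading, DDM reduces protein and peptide identifications. Zero is best, 0.02% already hurts, and higher doses hurt more. It might destabilise the drop or disturb C18 clean-up or LC-MS, but neither explanation is proven.

Liver lies outside that evidence, and laboratories disagree about the benefit of dropping DDM, so the plan starts without it and includes a pilot.

1. Make 25 mM TEAB with no DDM. Both TEAB and ammonium bicarbonate work best near 25 mM, and in breast tissue TEAB yields roughly a tenth more protein groups.
2. Cover each piece with a 13 µL droplet. If you collect directly into the liquid, dispense 15 µL and finish within about 40 minutes.
3. Turn the chip upside down over a 96-well plate prechilled to −20 °C.
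4. Decrosslink for 40 minutes on a 90 °C block, leaving the block's lid off, then allow five minutes to cool.
5. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, also made without DDM.
6. Digest in the hanging droplet for one hour at 37 °C.
7. Add 1 µL of 10% formic acid, centrifuge into conditioned Evotips, and run the LC-MS.

Before using the study biopsies, take at least ten matched areas from one zone of a spare block through these steps in one batch, half as written and half with 0.02% DDM in the TEAB. Give each condition its own database search. Tabulate protein groups, peptides, and the numbers of enzymes and transporters you want. Use counts for the transporters, since membrane proteins can form a bigger percentage of a shorter list without being more numerous.

If DDM raises the counts you need by more than the spread between replicates, use it for both zones. Otherwise, process every biopsy in detergent-free TEAB.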